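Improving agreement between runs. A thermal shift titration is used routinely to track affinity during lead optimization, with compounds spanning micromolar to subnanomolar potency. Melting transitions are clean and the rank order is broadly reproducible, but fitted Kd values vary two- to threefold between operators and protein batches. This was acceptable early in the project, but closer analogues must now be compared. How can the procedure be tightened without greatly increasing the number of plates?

Run the same reference titration on every plate and report affinities relative to it, which cancels much of the operator and batch variation. Put close analogues on the same plate, and trade within-plate replicates for independent repeats on another day.

Next, measure each batch's binding-competent concentration by titration with a tight ligand, since errors there distort the potent compounds most. Use one fitting script with ligand depletion, a fixed unfolding enthalpy and one Tm definition, because a floating enthalpy can easily move Kd severalfold. Standardize the buffer, DMSO, dye and ramp rate, and verify stock concentrations.

Have two operators test five compounds to establish the smallest difference you can trust. Resolving twofold is a reasonable goal, while closer calls, especially between subnanomolar compounds, need SPR or a competition assay.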